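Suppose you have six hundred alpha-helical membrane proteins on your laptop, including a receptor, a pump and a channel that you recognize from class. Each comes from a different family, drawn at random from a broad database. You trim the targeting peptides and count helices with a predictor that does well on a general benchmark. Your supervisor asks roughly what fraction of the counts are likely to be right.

Look first at how the sequences are related. Benchmark accuracy misleads when a collection repeats one family, because a single weakness then recurs in relative after relative, even with profiles and a famous fold. That is when you test several tools and turn to curated or consensus counts. Here each family appears once, much as in the benchmark itself. So go ahead and give your supervisor the published per-protein accuracy as a rough estimate. Labs do not always obtain the same performance, so spot-check a few known structures as you normally would.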